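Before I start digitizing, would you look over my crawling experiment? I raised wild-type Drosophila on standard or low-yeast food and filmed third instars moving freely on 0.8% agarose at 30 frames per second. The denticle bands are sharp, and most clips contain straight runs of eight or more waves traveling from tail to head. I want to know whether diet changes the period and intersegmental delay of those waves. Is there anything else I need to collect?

Your existing clips are enough. Free crawling falls short when the target is backward locomotion, which larvae rarely sustain beyond two waves. That is when you would tie a floss filament around the thorax and leave it on to induce longer bouts. Waves traveling from tail to head are forward crawling, and you already have long runs of them, so analyze the animals as filmed.

Select straight stretches without pauses or head sweeps, ideally with the diet labels hidden. Measure A1–A7 as distances between neighboring denticle bands. Find the dominant frequency f in A7 and take 1/f as the period, which is usually around a second. Calculate each segment's multitaper coherence with A7 at f and check its significance. Divide each unwrapped phase in degrees by 360f, then regress these delays on segment number. The magnitude of the slope is your intersegmental delay.

Average within each larva before comparing diets. Also express delay as a fraction of the period, so you can distinguish general slowing from altered coordination.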